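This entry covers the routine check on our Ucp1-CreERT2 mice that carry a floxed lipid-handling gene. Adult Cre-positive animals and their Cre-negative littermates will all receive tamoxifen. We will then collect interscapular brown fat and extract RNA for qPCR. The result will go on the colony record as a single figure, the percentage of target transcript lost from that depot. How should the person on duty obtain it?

Use ordinary qPCR against the littermates. More work is needed when someone calls this driver specific to brown fat or credits that tissue with a whole-body phenotype. With the Ai9 reporter, the line can show recombination in a small fraction of choroid plexus cells, a site that organ panels can omit. Whether a floxed target is deleted there is unsettled. Our record, however, asks only how much transcript the brown fat loses, and nothing about the choroid plexus signal changes that measurement.

1. Give both genotypes the same tamoxifen schedule and housing, and match them for age and sex. This keeps effects of the drug or room temperature from being mistaken for deletion.
2. Collect the depot at the same interval after the last dose. Trim off white fat and muscle, which would contribute their own RNA, and freeze it promptly.
3. Extract RNA, treat it with DNase and reverse transcribe equal amounts. Include a control without reverse transcriptase to reveal genomic contamination.
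4. Choose an assay with a primer in the floxed exon, since a shortened transcript may survive deletion. Confirm that target and reference assays amplify with close to 100% efficiency, as the calculation assumes.
5. For each mouse, calculate ΔCt as target Ct minus reference Ct. Use a reference gene that is stable across genotypes so that it corrects only for input.
6. Subtract the mean Cre-negative ΔCt from the mean Cre-positive ΔCt to get ΔΔCt. The percentage lost is 100 × (1 − 2^(−ΔΔCt)). Count mice as replicates, because repeated wells reflect only technical variation.
7. Expect some transcript to remain if the gene is also expressed in the depot's blood vessels or other cells that the driver does not target.

Enter the figure and its uncertainty as transcript loss in interscapular brown fat, and close the job without ordering a reporter cross.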